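Less LC3, so less autophagy: that quick reading could make me discard a working drug. The cell's recycling pathway destroys this marker as well as producing it, and where the pathway is already busy, stimulation can lower the level. Blocking lysosomal degradation prevents the fall.

My other reading concerns histone H3.3, commonly treated as a sign of rapid exchange on DNA. At some boundaries of silenced fly chromatin, it is plentiful although direct labelling indicates slower exchange, possibly because long-lived nucleosomes favour it. In neither case does abundance tell me speed.

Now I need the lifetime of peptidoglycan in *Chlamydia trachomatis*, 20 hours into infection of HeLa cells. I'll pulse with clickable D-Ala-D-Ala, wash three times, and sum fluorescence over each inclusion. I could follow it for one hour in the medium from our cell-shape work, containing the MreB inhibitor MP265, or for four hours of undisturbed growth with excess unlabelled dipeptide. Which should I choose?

Either way I'm extracting a speed from an abundance, and that reports destruction only once production is accounted for. Wall label, like LC3 or H3.3, has both a way in and a way out. With LC3 one closes the way out to see formation. I want breakdown, so I must close the way in.

I might have expected competitor to do that, but in *Chlamydia* it barely helps. Retained probe keeps entering the wall, so the longer chase would give a flat total, and I'd overestimate the lifetime badly.

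I'll choose MP265, at 125 µM, after confirming that it prevents labelling. I'll fix at 0, 5, 15, 30, 45 and 60 minutes beside vehicle, and check viability. Since the drug might itself affect degradation, I'll report loss during synthesis arrest. Extra wells will come out of inhibitor at one hour and spend 30 or 60 minutes in probe-free medium, where returning signal would demonstrate both a reservoir and active bacteria.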